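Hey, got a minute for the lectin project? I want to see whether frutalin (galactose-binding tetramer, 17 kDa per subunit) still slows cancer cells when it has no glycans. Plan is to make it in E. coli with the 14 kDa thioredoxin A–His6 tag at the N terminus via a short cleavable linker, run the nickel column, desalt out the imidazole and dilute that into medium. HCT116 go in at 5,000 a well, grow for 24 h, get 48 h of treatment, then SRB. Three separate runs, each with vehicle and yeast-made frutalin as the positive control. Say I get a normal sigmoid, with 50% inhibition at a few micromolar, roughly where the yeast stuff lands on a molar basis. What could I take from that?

Let's draw what reaches the cells: a roughly 31 kDa fusion, unglycosylated because ordinary E. coli won't add glycans, with its tag still attached since we haven't cleaved the linker.

Could thioredoxin obstruct assembly or sugar binding? It could, but that would weaken the lectin, and we're seeing potency near the yeast protein's. To fool us, the tag would have to inhibit growth itself and happen to do so at a similar concentration. Thioredoxin is a well-tolerated soluble protein, and neither it nor His6 or a short linker is a plausible toxin at a few micromolar.

Now we follow the handling. The column contributes imidazole and a little nickel, but desalting removes most of both. We'd need roughly millimolar imidazole or around a hundred micromolar nickel to matter, well above likely carryover. Vehicle covers the buffer and dilution of the medium. Endotoxin does survive these steps, but HCT116 responds weakly to it, so a full inhibition curve from that source is unlikely.

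At the plate, SRB stains fixed protein. Bound lectin would add a little signal, working against us, while detached cells would wash away. We're therefore measuring adherent biomass, without separating arrest from death or detachment, and that applies equally to both preparations.

We can reasonably conclude that frutalin doesn't need its own glycans to inhibit HCT116 growth, and that the fusion retains broadly comparable potency, counting both proteins per subunit. We can't assign small potency differences to glycans, because tag and host also differ, but the main question is answered.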